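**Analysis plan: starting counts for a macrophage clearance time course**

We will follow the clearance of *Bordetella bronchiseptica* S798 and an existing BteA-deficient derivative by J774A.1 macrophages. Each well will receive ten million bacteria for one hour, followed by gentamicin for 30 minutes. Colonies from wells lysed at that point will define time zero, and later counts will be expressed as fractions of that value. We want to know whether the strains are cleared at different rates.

The baseline depends above all on killing the bacteria outside the cells. We will not assume that the standard 100 µg/mL does so, because complete killing of S798 in 30 minutes takes about 1 mg/mL, on evidence that remains anecdotal. Expected wild-type recovery is around 0.01%, or a thousand colonies per well, and about double without BteA. Carrying over just one live extracellular bacterium per ten thousand added would double the wild-type baseline, and the later death of those bacteria would resemble clearance.

1. We will incubate the full inoculum of each strain in cell-free assay medium with 0, 0.1, 0.3 and 1 mg/mL gentamicin for 30 minutes.

2. We will wash and plate each entire sample, keeping the detection limit far below the lowest intracellular count we expect.

3. Provided the untreated controls grow, we will select the lowest concentration that leaves no colonies of either strain, even if that is 0.1 mg/mL. If none qualifies, we will lengthen the exposure, repeat the test and move time zero accordingly.

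4. We will infect without centrifugation at no more than about 100 bacteria per macrophage. The wild type is cytotoxic, and damaged membranes let gentamicin reach internalized bacteria.

5. Because only informal observations show that these conditions spare the cells, we will measure lactate dehydrogenase (LDH) in the medium before lysis and compare it with uninfected wells. Any longer exposure will get the same check.

6. We will calculate starting recovery as 100 times the colony-forming units per well divided by the inoculum. We will note that the cell-free test cannot exclude attached survivors and, if we use 1 mg/mL, that this dose is not known to spare every internalized bacterium.

We will accept a baseline only when the treatment clears both strains and LDH is close to uninfected levels. Otherwise, we will adjust the conditions before starting the time course.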